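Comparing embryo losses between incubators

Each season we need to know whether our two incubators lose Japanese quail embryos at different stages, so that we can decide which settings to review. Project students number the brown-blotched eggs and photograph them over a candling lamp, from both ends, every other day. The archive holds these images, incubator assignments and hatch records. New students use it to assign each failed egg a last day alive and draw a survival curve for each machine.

1. Assemble reference images by age from eggs that hatched. Note when their air-cell border becomes crisp, because blurring before then cannot date a death.

2. From that age, score each blunt-end image by this border: sharp and smooth means alive, blurred means not alive. Mark poor images unreadable. The border fades as dead contents break down. Do not require vessels or blood rings, which blotches can hide. Requiring vessels would date deaths too early and implicate the wrong incubation stage.

3. Settle doubts from the pointed end, where a uniformly dark, distinctly edged shadow supports life. Size misleads, since decomposed yolk also casts a large shadow.

4. List eggs that never developed a growing, defined shadow separately as probably infertile. They also lack crisp borders and would inflate mortality.

5. Test students blind on other eggs of known status, because support for this cue comes from one other species.

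6. Build the curves from the interval between the last sharp and first persistently blurred images. Treat dates as approximate, since blurring follows death.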